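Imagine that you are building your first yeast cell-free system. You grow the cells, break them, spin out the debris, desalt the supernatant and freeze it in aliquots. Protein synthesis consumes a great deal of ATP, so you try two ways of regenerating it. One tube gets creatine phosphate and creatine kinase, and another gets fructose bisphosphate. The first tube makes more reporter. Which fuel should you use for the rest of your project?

The word that would stop an experienced extract maker is "desalt". Think about what each tube needs. In the first, you supplied both fuel and enzyme. In the second, you asked the extract to run glycolysis after throwing away its small molecules, probably including some that glycolysis uses.

You may be tempted to put NAD and phosphate back. That apparently does not work, and we do not know exactly what is missing. Added NAD can even cost you yield in crude extract.

So make the extract again, and stop after the spins, which are five minutes at 1,500 g and ten at 8,000 g. Desalt just a sample. Now offer both fuels to both versions, at 20 mM with 35% extract, keeping one reporter and including controls without template.

In Pichia, your former loser can make about twice as much protein as creatine phosphate in the crude version. Treat that as provisional, especially for other yeasts. Tune each fuel with its salts, buffer and nucleotides, and repeat with fresh extracts. If fructose bisphosphate even draws level, and your application tolerates crude extract, you have saved yourself a column and an enzyme.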